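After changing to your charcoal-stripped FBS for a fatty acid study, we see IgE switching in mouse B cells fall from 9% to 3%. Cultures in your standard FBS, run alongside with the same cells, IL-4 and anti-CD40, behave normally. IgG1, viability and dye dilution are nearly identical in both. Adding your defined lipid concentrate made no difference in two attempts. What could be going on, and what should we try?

The likeliest explanation is that stripping removed the serum's glucocorticoids. These act directly on mouse B cells to promote IgE switching with little effect on IgG1, apparently by reinforcing CD40 signaling, and a lipid concentrate does not restore them. Charcoal also depletes other steroids, thyroid hormones, prostaglandins and some vitamins, so the cause needs confirming.

Add corticosterone at 10, 30 and 100 ng/mL (about 29 to 290 nM) from day 0, with a matched vehicle control, and watch viability at the top dose. If it suffers, try 6-hour pulses at 48 and 72 hours. Aim for your usual 9%, since you can overshoot. As a cross-check, a nontoxic dose of the receptor antagonist mifepristone in standard FBS should lower IgE while sparing IgG1. If corticosterone fails, try prostaglandin E2 at 10 nM to 1 µM, which can also promote IgE, and, as longer shots, estradiol and T3 at about 1 nM each. Leave out retinoic acid and vitamin D, which tend to suppress IgE.

The cells may also be getting a weaker IL-4 signal, which affects IgE before IgG1, so include three times your usual dose. On the same plate, run a 50:50 mix of the sera alongside standard FBS at half its usual concentration. Recovery in the mix suggests something is missing, whereas a mix that performs worse than that control suggests an inhibitor. Unless both sera share a parent lot, ordinary lot variation could also contribute.

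If nothing rescues IgE, try another stripped lot, or add BSA-bound fatty acids to standard FBS if you don't need depletion. If a supplement works, keep it constant across all your fatty acid groups.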